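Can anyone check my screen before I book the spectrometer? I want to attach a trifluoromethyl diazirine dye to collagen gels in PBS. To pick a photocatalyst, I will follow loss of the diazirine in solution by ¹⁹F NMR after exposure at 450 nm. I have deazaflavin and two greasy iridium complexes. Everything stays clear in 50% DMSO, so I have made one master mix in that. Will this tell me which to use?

One master mix is the normal way to keep a screen fair, but yours handicaps deazaflavin. Once lit, it turns DMSO into dimethyl sulfone, which speeds its own breakdown. You could reject a catalyst that would work well in your gels.

Keep the mix for the iridium complexes and move deazaflavin into 98% PBS. Per vial, use 980 µL of PBS plus 10 µL of each DMSO stock (10 mM dye and 1 mM catalyst). Match those final concentrations for iridium. Seal, bubble with argon for 10 minutes, and irradiate separate vials for 1, 2, 5 and 15 minutes.

Afterwards, spike with 100 µM 4-(trifluoromethyl)benzoic acid and divide the diazirine integral by the standard's to get R. With R₀ from an unlit vial, percent conversion is 100 × (1 − R/R₀).

Evidence on how much DMSO costs you is thin, so include a deazaflavin series in your master mix too. Fading catalyst absorbance and a sulfone proton signal near 3.1 ppm would point to this side reaction. Then try your favourite on collagen in aerated PBS.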